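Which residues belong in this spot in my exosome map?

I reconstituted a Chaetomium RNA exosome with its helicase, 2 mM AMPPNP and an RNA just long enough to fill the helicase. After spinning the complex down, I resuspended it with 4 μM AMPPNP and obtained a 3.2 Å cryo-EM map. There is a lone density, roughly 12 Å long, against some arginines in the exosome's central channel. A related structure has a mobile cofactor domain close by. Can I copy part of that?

Best answer: Your RNA never reaches that channel, so its arginines were exposed to 2 mM AMPPNP during assembly. Some nucleotide may have survived the spin, whatever the resuspension recipe says, and a neighboring domain in another structure cannot identify a detached spot.

Check its size against a well-resolved nucleotide, then try AMPPNP first, with the phosphates toward the arginines and the base stacked. Validate against a half-map excluded from refinement. If it holds, describe it as a likely reconstitution artifact and give the assembly concentration. This explanation is sparsely documented, but grids prepared without AMPPNP would test it.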